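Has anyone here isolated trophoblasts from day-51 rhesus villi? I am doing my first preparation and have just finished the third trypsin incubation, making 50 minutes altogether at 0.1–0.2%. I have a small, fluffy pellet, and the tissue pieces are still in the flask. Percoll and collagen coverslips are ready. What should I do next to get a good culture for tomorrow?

Keep that flask, because your best cells are probably still inside. Do five more 30-minute digests in 0.2% trypsin at 37 °C with agitation, adding serum to 10% to each supernatant. Pool only those for Percoll and plating. People stop early fearing fibroblasts, but late cultures can be much richer and carry very little stroma. Your current pellet may largely give CK7/vimentin double-positive cells. The cutoff is only loosely established, so plate both pools separately and co-stain tomorrow, looking for at least 90% of all cells to be CK7-positive and vimentin-negative.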